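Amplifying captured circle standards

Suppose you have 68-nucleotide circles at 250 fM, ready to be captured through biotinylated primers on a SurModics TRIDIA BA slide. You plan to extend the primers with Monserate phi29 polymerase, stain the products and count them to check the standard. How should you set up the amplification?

Every copied circle makes one tethered strand, which in plain buffer can spread into faint lobes that get missed or counted separately.

1. Include 15% PEG 4000 in the phi29 mix, because it makes spots brighter, rounder and more numerous on these slides.
2. Skip compaction oligonucleotides, because they can yield far fewer spots.
3. Incubate for two hours at 37 °C, which can give about one spot per captured circle.
4. Keep a no-PEG well, especially when switching slides, because coatings may differ.

Calibrate against measured capture before assigning the standard an absolute value.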